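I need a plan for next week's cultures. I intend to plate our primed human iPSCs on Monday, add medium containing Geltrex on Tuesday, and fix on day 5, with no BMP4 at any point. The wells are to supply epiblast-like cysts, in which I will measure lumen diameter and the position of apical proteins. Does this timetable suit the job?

When would a Tuesday overlay be a poor choice? It could cost me germ cell-like cells, if I wanted them. Those appear by day 3 when 4% Geltrex goes on 2 hours after plating, whereas cultures overlaid the next day are mostly epiblast-like cysts or amniotic tissue on day 5, without them. But cysts are exactly what I am measuring, and the next-day overlay is the right way to make them. I have no need for extra early wells. I'll plate on Monday, overlay on Tuesday and fix as planned.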